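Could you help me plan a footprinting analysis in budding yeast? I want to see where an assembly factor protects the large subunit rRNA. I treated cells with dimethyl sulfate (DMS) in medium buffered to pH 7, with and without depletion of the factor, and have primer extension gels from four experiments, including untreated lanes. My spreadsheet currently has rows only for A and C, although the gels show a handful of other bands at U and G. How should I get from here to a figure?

Add rows for U and G first, or you will lose both possible footprints and clues to modification. Yeast rRNA contains many pseudouridines, which are listed as U in the sequence and seem to react with DMS more readily than uridine does. That association rests on little evidence and has not held in every lab, so verify it at your sites.

1. Enter each U and G stop that consistently exceeds the untreated lane, and give these their own track in the figure.
2. If you model the fold, use A and C restraints. Set G and U to missing only in the modeling input.
3. Look up the reactive uridines in a yeast rRNA modification map. For now, label them possible pseudouridines, with local environment as the other explanation.
4. Test them before making any structural claim. Take about 30 micrograms of total RNA unexposed to DMS and react it with the carbodiimide CMCT at 0.17 M in denaturing urea-bicine-EDTA buffer, near pH 9, at 37 °C for 10 minutes. Precipitate it and hold it in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, at 37 °C for four hours. Only pseudouridine should keep its adduct.
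5. Extend your primers on this sample and a no-CMCT control. Suspect incomplete reversal if G and U stops are everywhere, and make no call at strong natural stops.
6. Read double positives as probable accessible pseudouridines and CMCT-only sites as probable shielded ones. DMS-only sites may be uridines in unusual surroundings. An absent DMS band does not show that a base is paired or unmodified.
7. For confirmation, refold cellular RNA and an unmodified transcript identically and probe both. Bands unique to cellular RNA support modification.
8. Compare depleted and normal cells at all four bases. Flag changes of at least 1.5-fold averaged over your four experiments, remembering that protection can be indirect.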